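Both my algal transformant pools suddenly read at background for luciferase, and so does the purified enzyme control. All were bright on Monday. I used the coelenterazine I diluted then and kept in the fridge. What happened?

Your diluted coelenterazine has almost certainly oxidized. It breaks down within hours in aqueous buffer, and refrigeration won't preserve it for days. Since the purified enzyme went dark too, the problem is in the assay, and your transformants are probably fine.

Make a fresh dilution from powder or a frozen stock, using Monday's concentration (10 to 20 µM final is typical). Before using any cells, test the purified enzyme with old and fresh substrate, alongside a no-enzyme blank for each. Leave empty wells between them and read immediately after mixing, since the signal can fade quickly. If only the fresh substrate lights up, discard the old tube and rerun the pools.

If both stay dark, check the reader next, because someone may have changed the protocol. Confirm that it is in luminescence mode with no emission filter, that the gain and integration time match Monday's, and that any injector is primed and dispensing. Adding substrate by hand rules out the injector, and reading the plate on another luminometer or a chemiluminescence imager tests the detector. If the instrument is fine, your concentrated stock may also have degraded, or the buffer may be wrong. Open a new vial, remake the buffer at about pH 7.5, and thaw a fresh enzyme aliquot.

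For future runs, dissolve coelenterazine at about 1 mg/mL in acidified methanol or ethanol and store tightly capped, single-use aliquots in the dark at minus 80 °C. Avoid DMSO, which promotes oxidation. Dilute only what you need that day, let it stand protected from light for 20 to 30 minutes so the background settles, and use it within a couple of hours. Reading the enzyme control at the start and end of each session will reveal any drift, and normalizing to it will help you compare different days.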